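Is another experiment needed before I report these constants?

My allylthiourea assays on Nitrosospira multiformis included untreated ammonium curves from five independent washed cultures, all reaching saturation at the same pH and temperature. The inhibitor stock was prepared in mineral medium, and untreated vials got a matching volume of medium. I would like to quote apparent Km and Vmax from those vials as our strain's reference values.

Best answer: You can use the curves you have. Reusing controls becomes risky when they contain a carrier such as DMSO. Just 0.1% can leave growth intact yet take around 10% to a third off both constants, and your species seems more affected than Nitrosomonas europaea. Experience is mixed across laboratories, so anyone using that carrier should check it against paired solvent-free curves.

Your stock was made in mineral medium, and the untreated vials received only medium. They already measure solvent-free kinetics.

Fit v = Vmax × S/(Km + S) to each of the five cultures and inspect the residuals. For each constant, report the mean with a 95% interval of ± 2.78 × SD/√5. Call them whole-cell apparent values, give the pH and temperature, and explain how you normalized the rates. Also tell readers whether Km means total ammonium or free ammonia. To convert to the latter, multiply by 1/(1 + 10^(pKa − pH)), taking pKa as about 9.25 at 25 °C or 9.15 at 28 °C.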